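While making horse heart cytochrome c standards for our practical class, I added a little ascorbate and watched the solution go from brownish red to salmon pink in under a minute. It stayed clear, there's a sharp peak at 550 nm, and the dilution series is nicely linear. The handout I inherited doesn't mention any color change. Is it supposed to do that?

Yes, that is exactly what it should do. Ascorbate reduces the heme iron from Fe(III) to Fe(II), turning brownish red cytochrome c salmon pink. The sharp 550 nm peak is the signature of the reduced form, and you should also see a smaller peak near 520 nm and the Soret move from about 409 to 415 nm. With clear solutions and a linear series, your standards are ready to use.

For the class, make the ascorbate fresh that day and dissolve it in buffer, or use sodium ascorbate, so that the pH stays near neutral. About 1 mM final is ample for typical standards, and the same amount should go in the blank. Have students wait a couple of minutes before reading. If a little more ascorbate gives no further rise at 550 nm, reduction is complete. As a handy check, a 20 µM reduced standard should read about 0.56 to 0.59 in a 1 cm cuvette, though teaching instruments with a wide bandwidth may read lower because the peak is so narrow.

I would add a line to the handout: "On adding ascorbate, the solution changes from brownish red to salmon pink as cytochrome c is reduced. Wait two minutes, then measure the absorbance at 550 nm."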